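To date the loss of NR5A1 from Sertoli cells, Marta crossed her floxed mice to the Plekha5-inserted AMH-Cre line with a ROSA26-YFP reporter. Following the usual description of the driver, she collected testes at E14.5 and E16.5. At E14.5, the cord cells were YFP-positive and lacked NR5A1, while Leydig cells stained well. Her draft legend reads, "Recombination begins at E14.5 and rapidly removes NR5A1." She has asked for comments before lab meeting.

The legend should say "by E14.5," because her first sample already shows both events completed. The cited E14–15 date is likewise only an upper bound. This driver can label essentially all Sertoli cells by E12.5, with NR5A1 disappearing about a day later.

Marta should add E11.5, E12.5 and E13.5, sexing the youngest embryos by PCR. If litters are scarce, she can stain E12.5 first and go earlier if labeling is complete. She needs Cre-positive reporter controls with wild-type Nr5a1. Because AMH and SOX9 fade after NR5A1 loss, she should identify Sertoli cells by GATA4 or WT1 and cord position, excluding the PAX8-positive rete.

For each embryo, she should score the fraction of Sertoli cells with YFP and the fraction of YFP-positive cells without NR5A1, then report each transition as an interval. PCR on sorted fetal YFP-positive cells will confirm excision.

Timing varies among labs, and E11.5 is not a proven negative, so she must check that baseline in her own colony.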